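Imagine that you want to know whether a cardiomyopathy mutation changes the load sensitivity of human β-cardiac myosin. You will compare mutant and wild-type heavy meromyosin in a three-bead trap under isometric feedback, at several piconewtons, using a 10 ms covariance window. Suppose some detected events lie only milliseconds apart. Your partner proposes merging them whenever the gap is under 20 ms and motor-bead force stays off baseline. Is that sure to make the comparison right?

No. It is a sensible rule to try, but it hasn't been validated.

Consider what happens if you do nothing, though. Covariance can climb briefly in the middle of an apparent attachment, and even peak-to-peak detection can end the event there. If the head is still on actin, you have cut its lifetime short and read your zero under load. Both errors feed into the load sensitivity you are comparing.

So why no guarantee? We have only a passing observation from one instrument, and we don't know the cause. Bound myosin might change shape, the feedback might move both beads, or the head might release and rebind before force falls. Merge a real rebinding and you overstate the lifetime.

For each protein, then, lay the force during short gaps over unmistakable detachments at comparable loads. Apply your partner's rule where force persists after those have relaxed, and do it before discarding short events. Fit each protein both ways and give the fraction merged. If the mutant's difference depends on gaps too brief to judge, show both fits or repeat with faster feedback before claiming it.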